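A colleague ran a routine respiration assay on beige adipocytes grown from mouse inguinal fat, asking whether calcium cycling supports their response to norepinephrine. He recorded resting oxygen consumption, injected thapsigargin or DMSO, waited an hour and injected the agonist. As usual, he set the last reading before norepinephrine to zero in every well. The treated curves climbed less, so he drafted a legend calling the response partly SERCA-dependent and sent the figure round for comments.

The figure cannot yet support that legend. Zeroing just before norepinephrine erases whatever thapsigargin did during the preceding hour. This drug can increase resting adipocyte respiration, and cells that start higher will climb less even when they finish at exactly the control rate.

Fortunately, his raw file contains what he needs. He should replot the unzeroed traces and extract each group's mean before any injection (B), just before norepinephrine (D), and at the peak (P). D − B gives the drug's own effect. The share of the response lost is 1 − (P − B)thapsigargin / (P − B)DMSO.

If that share is near zero, the legend should say that thapsigargin raised resting respiration and that dependence was not demonstrated. If P − B is clearly reduced and the cells are healthy, his interpretation is plausible and worth testing with SERCA2 knockdown and 20 μM BAPTA-AM.

The shift is known from limited work in UCP1-knockout brown adipocytes. Beige cells may behave differently, so his own traces must settle whether it occurred.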